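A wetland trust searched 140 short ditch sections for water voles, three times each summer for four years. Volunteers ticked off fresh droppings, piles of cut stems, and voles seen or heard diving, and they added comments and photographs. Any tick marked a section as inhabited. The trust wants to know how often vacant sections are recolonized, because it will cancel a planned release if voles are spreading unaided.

A single splash or stale dropping can mark an empty ditch as inhabited here.

**1. Why does that matter for the release?**

One mistaken tick between two blank years creates a colonization and then an extinction, so voles seem to spread more readily than they do. Merely separating the signs leaves those ticks trusted.

**2. How should the records be analyzed?**

Grade each observation by fixed rules. A clear sighting within the section is unambiguous, while a glimpse or splash is ambiguous. Keep binary records by sign and grade, and fit y ~ Bernoulli(z·p + (1−z)·f), where z is that summer's occupancy and each record type has its own true detection probability p and false detection probability f. Fix f = 0 for unambiguous records. These confirm some sections, letting the model tell the rates apart. Estimate colonization from changes in z.

**3. What should be checked before canceling?**

Refit with stricter grading, different priors, and every f at zero, and see whether the decision changes. The approach's accuracy is unproven here, and scarce confirmations leave f uncertain.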